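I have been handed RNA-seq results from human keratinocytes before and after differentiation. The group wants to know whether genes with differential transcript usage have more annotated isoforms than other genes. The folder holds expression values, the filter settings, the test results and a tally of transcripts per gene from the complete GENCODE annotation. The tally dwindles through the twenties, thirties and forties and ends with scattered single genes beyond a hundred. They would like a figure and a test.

Can I take these counts as they stand? I could not if the annotation stopped at some low or round number, as Ensembl release 112 does at ten for Atlantic salmon. That looks like a technical limit, and genes sitting on it have to be read as "ten or more" and handled separately in every group.

My tally, though, comes from the complete annotation, and it trails off into isolated large values. There is no wall for genes to collect against. Removing the highest counts would only throw away good information, so I will do the ordinary analysis with them included.

1. I will confirm that the tally counts distinct transcript identifiers and comes from the release used for quantification, then join it to the results by gene identifier.

2. I will take as my comparison group the genes that passed the same filters and were tested but were not significant. A gene with one isoform cannot show differential usage, so admitting such genes would create a gap by construction.

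3. I will plot both groups across the full range, using a logarithmic axis if the tail is hard to see. The last bin needs no special label.

4. I will report the number of genes and the mean for each group, adding the median because a few very large counts can pull a mean upwards.

5. I will divide the genes into expression strata and run a permutation Wilcoxon test, shuffling group labels within each stratum. Well-expressed genes reach significance more easily and often have more annotated transcripts, so I want to compare like with like. One run on all eligible genes is enough.

In the caption I will write "annotated transcripts per gene", since even this catalogue does not establish how many isoforms keratinocytes actually make.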